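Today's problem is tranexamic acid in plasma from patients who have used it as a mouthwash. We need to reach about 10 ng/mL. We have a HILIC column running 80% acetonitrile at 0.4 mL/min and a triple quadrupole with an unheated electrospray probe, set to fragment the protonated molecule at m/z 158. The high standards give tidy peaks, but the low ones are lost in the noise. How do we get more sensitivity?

Most of you would turn up the nebulizing gas. Total signal may climb while 158 disappears, because extra gas, like fast LC flow, pushes this amine into its acetonitrile adduct at 199. So scan through the column, watching both ions as you vary both flows. Strong drying may not bring 158 back. If 199 still dominates, quantify on 199 → 95 against the labeled standard's adduct. Your quantification limit could fall severalfold. The evidence comes from one instrument model, so confirm the gain in plasma spiked at your target level.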